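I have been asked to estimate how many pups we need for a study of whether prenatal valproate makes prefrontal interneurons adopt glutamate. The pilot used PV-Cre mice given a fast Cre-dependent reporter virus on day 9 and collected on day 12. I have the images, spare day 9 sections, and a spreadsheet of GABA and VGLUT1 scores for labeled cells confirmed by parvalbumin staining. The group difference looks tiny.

A quick power calculation could badly overestimate the animals needed, because this spreadsheet omits neurons that lost parvalbumin. Those cells may have kept enough Cre to activate the virus, and they are the likeliest to have switched transmitter. Sample size scales roughly with the inverse square of the effect, so halving the effect at equal variance quadruples my estimate.

I will first stain the day 9 sections from both groups for Cre with parvalbumin protein, and separately with transcript. For each animal, I need Cre-positive, marker-negative cells divided by all Cre-positive cells. If valproate raises that fraction while Cre totals stay level, the virus could reach affected neurons. Evidence for retention is thin, so I want to see it in our tissue.

Then I will rescore every labeled cell for GABA and VGLUT1, check leak in Cre-negative pups, and check apoptosis and neuron totals. The corrected group difference and variance will go into the calculation, allowing for litter effects. I will also keep the injection age fixed, since Cre may disappear later.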